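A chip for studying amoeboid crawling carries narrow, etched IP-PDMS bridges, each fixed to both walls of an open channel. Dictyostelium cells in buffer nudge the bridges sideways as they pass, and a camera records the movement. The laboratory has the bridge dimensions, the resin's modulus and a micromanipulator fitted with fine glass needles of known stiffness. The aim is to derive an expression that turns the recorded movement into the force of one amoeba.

Most people would start with k = 192EI/L³, using modulus E, second moment of area I and span L. This counts only bending. A bridge under tension also resists like a taut string, and wet beams of this kind can be three to eight times stiffer than models without prestress allow. Probing a dry bridge fails too, because immersion alone can cut stiffness about sixfold, with little subsequent effect from warmth or two days of soaking. Shrinkage tension that partly relaxes in liquid would explain both errors, although this is untested.

The k in F = kδ must therefore be measured in buffer. Let a needle of stiffness k_n push squarely on the bridge while its base advances by z. If the bridge moves by x, the needle bends by z − x. Both carry the same force, so

kx = k_n(z − x), and k = k_n(z/x − 1).

The procedure follows from this balance.

1. Submerge the chip and align the needle at midspan, in the direction the amoebae push.
2. Select k_n within threefold of the expected wet stiffness, so both x and z − x are resolvable.
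3. Advance slowly and plot k_n(z − x) against x. The slope is k.
4. Cover the full range of cellular deflections, keeping the whole curve if it bends. Repeat at the assay temperature over the assay's duration.
5. Measure δ in live recordings and calculate F = kδ. Calibrate separately for contacts nearer the walls, where the bridge is stiffer.
6. Accept events involving one amoeba and followed by recoil.

The measured curve already includes any tension. Multiplying it by a large-deflection factor for untensioned beams would add stiffening that the bridge may not have. The sixfold ratio is only a guide for a new design, and probing the same bridge before and after filling the channel will give yours.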